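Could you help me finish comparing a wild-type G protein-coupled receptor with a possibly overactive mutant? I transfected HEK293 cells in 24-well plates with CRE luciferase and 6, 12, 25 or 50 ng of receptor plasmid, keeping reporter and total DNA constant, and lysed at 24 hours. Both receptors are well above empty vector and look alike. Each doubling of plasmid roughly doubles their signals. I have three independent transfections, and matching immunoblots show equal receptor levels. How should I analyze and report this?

Your 24-hour data are suitable for the ordinary analysis. Similar signals become misleading when overexpression drives the response to a plateau, letting a weaker receptor catch up with one perhaps three times as active. That calls for a harvest at around 9 hours or less plasmid. Your signals keep doubling with dose, however, so the assay has room to reveal a stronger receptor. You need no earlier harvest.

1. Within each transfection, average the replicate wells and divide each receptor's signal by the empty-vector signal to obtain fold induction.
2. Divide mutant induction by wild-type induction at each dose, keeping the doses separate.
3. Calculate the mean and confidence interval of the log ratios across your three transfections, then convert them back to ratios.
4. Show both dose curves beside the immunoblots, labeled with the harvest time.

If the ratios sit near one, report no detectable increase in activity for this reporter and cell line. The intervals will tell readers how large a difference remains possible.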